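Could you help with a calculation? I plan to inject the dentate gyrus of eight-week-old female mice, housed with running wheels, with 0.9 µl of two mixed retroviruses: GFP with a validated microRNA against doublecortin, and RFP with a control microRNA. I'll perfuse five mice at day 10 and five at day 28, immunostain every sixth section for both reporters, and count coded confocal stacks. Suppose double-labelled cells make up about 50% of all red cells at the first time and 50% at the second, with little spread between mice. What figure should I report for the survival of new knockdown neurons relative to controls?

Report a relative survival of about 1.0, or 100% of control, between days 10 and 28. Knockdown made no detectable difference to survival over that period.

Your red population contains two groups. Double-labelled cells carry the doublecortin microRNA, while red-only cells carry just the control. If double-labelled cells make up 50% of all red cells, the ratio of knockdown to control cells is 1:1. Relative survival is the day 28 ratio divided by the day 10 ratio, which is 1 divided by 1. The 50% itself is not a survival rate, since that proportion depends on viral titres and how often cells take up both viruses. For comparison, if knockdown cells had survived half as well as controls, their share would have fallen from 50% to about 33%.

Could knockdown cells have died before your first count? Some newborn cells do die that early, and any extra loss would be absorbed into the day 10 ratio. However, it would only change the starting proportion, which the calculation divides out, so your figure for days 10 to 28 is unaffected. That interval is also a relevant one, because it covers much of the period when young neurons express doublecortin strongly and are selected for survival as they integrate.

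Both populations share the same injection, tissue and running exposure, so differences between mice in neurogenesis or injection size largely cancel. Many cells in both groups may die, and your result means that they do so in similar proportions.

Calculate the ratio for each mouse, then give the day 28 to day 10 comparison with a confidence interval based on five mice per time point. You could write: "Doublecortin knockdown did not detectably alter the survival of new neurons between 10 and 28 days after injection (relative survival approximately 1.0)."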